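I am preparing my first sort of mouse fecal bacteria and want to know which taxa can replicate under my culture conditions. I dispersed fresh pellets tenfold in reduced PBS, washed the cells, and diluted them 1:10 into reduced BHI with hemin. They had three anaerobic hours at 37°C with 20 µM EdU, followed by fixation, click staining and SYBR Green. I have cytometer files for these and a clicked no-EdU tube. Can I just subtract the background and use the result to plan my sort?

The bright events in files like yours come from cells that built EdU into new DNA during the incubation and then received a fluorescent dye in the click reaction. Their number therefore depends on whether the medium supported replication. Trouble arises when fecal bacteria are incubated only in their own buffer-diluted supernatant, which gives essentially no labeling. Your cells were in reduced BHI with hemin, which supports labeling well, and your question concerns those culture conditions. So yes, go ahead as you proposed.

1. Gate on SYBR Green to select DNA-stained cells, using the same gate for every tube.
2. Set the positive gate using the clicked no-EdU control, and apply it unchanged to the samples.
3. Divide positive events by all DNA-stained events in each sample, then subtract the same fraction from the control. Use the values from these animals, since labeling varies between cohorts.
4. Ask the facility for its event rate and expected recovery. Sorting time in seconds equals the target cell count divided by the product of labeled fraction, events per second and recovery, with both fractions written as decimals. Halving the labeled fraction doubles the time.
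5. Collect the positives, and keep some of the whole incubated sample and some sheath fluid. Sequence all three along with the starting community. The sheath fluid reveals contaminating DNA from the sorter.
6. Judge each taxon's enrichment in the positives against the whole incubated sample, because incubation and processing change composition and lose rare members.

Report the outcome as replication potential in BHI, which is what you set out to measure. Expect it to favor abundant, fast-growing taxa. Some bacteria, including some Bacteroides and Akkermansia, can grow without labeling, so if a taxon you care about is missing, check that an isolate can label before concluding that it did not replicate.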